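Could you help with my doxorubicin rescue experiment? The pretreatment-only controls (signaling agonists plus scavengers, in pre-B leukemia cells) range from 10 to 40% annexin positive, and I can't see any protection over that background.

I would fix the pretreatment toxicity first, because a background of 10 to 40% can easily hide a rescue. Look at whether the high values follow particular compounds, pairs or days, and compare them with untreated and vehicle wells.

If you are pairing NAC with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, suspect that first. These pairs can trigger apoptosis in pre-B leukemia cells that tolerate each agent alone, apparently independently of ROS scavenging. If a pair kills clearly more than either component, change the scavenger, since lowering NAC may not be enough. Try 100 µM ascorbate and confirm that it lowers ROS.

If they follow single compounds, the doses or stocks are the likeliest problem. NAC and ascorbic acid need neutralizing, and cAMP agonists, if you are using them, can themselves kill some pre-B cells. Titrate each agent in twofold steps for the full length of the assay, then retest the combinations. Keep doses that stay within about five points of vehicle, and confirm that they still hit their target. Match total DMSO across wells, ideally at 0.1% or less.

If they follow days, or the untreated cells are also high, look at culture and handling. Split the day before, start above 90 to 95% viability, and seed cell lines at about 300,000 per mL so they don't overgrow. Pipette gently, stain in calcium-containing binding buffer and read within an hour. Primary or xenograft blasts often have this much spontaneous death, and do better with a shorter assay or stromal support.

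Once the background is steady, titrate doxorubicin to give 40 to 60% death, as an overwhelming dose also hides protection. A range of 10 to 500 nM, read at 24 and 48 hours, is a sensible start. Pretreat for 30 to 60 minutes and run every condition with and without doxorubicin. Doxorubicin fluoresces in the PE and PI channels, so use annexin APC with DAPI and include unstained, doxorubicin-treated cells.

Calculate specific apoptosis as 100 × (treated − background)/(100 − background), using each pretreatment's own control. Try that on your existing data too, since equal total death over a higher background may hint at protection. It cannot correct for a toxic pair, so don't read lost protection in those wells as ROS dependence. If clean controls still show no rescue across several doses, these agents probably don't protect under those conditions.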